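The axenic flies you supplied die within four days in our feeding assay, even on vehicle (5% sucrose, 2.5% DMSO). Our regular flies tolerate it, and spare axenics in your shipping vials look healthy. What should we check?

Check first whether the axenics survive on sucrose without DMSO. My best bet is the solvent, because 2.5% DMSO can by itself kill axenic adults even when flies with their microbes tolerate it. The healthy spares suggest that the shipment itself is sound.

1. DMSO toxicity. Reduce it to 0.25% or less and match it across all groups, rerunning your regular flies too, since solvent deaths obscure the compound's effect. At 0.25% you need a 400× stock. If that won't dissolve, lower the top dose or validate another vehicle.

2. Inadequate nutrition. Axenics have no microbes to supplement plain sugar. Add 2 to 5% yeast extract and filter sterilize the solution before adding DMSO.

3. Drying or poor intake. Flies that drink little are vulnerable when filters dry or capillaries empty. Renew the solution daily, keep humidity around 60%, and provide sterile 1% agar as a water source.

4. Shipping stress or unmatched flies. Allow two or three days on fresh sterile food, match age and sex, and leave 24 hours after CO2 anesthesia.

You can separate these in one four-day test. Compare your current vehicle, sucrose alone, vehicle plus yeast extract, and ordinary sterile food, all in the assay setup, ideally with three vials of ten flies each. Include sucrose with 0.25% DMSO too, since even that may not be harmless, and go lower if survival trails sucrose alone. Survival on sucrose alone implicates DMSO, while rescue by yeast extract points to nutrition, and both may help. If only the solid food works, suspect access to the liquid. If everything dies, look at handling and the chamber. An extra vehicle vial with 0.5% blue food dye will show within a few hours whether they are drinking.

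If liquid feeding remains troublesome, deliver the compound in sterile fly food, or limit exposure to a few hours daily with food in between, keeping DMSO low either way. Before attributing the difference to the microbiota, compare against the same strain recolonized with bacteria, since your regular stock may simply be more tolerant. Adding bacteria back doesn't guarantee DMSO tolerance, so give each microbial condition its own vehicle and solvent-free controls.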